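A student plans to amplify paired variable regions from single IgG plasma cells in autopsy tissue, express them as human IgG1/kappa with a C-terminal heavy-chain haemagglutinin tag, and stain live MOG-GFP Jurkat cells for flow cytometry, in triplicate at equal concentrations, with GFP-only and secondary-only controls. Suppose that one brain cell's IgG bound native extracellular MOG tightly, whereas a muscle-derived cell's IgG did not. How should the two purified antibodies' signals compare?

My first question is whether rebuilding the antibody could lose the binding it had in the brain. Specificity resides in the paired heavy and light variable domains, and single-cell amplification preserves that pairing. Changing constant regions can shift affinity modestly, but a tight, bivalent binder on cells displaying abundant MOG would probably need to lose orders of magnitude in affinity to disappear. The haemagglutinin tag sits at the far end of the Fc, well away from the binding sites, and should not hinder a polyclonal anti-human IgG secondary. A serious folding problem would usually show up as poor yield or aggregation during purification. I see little reason to expect either lost binding or a newly acquired MOG specificity.

I also wonder whether the cells could obscure the difference. Live Jurkat cells should display folded, membrane-embedded MOG, which is what an antibody against the native extracellular domain needs. They essentially lack Fc gamma receptors and have no surface IgG, so background should be low. Both antibodies share the same constant regions and concentration, and the GFP-only cells would reveal any binding to the host cell itself.

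I therefore expect the brain-derived antibody to give a clearly stronger signal on live MOG-GFP cells, generally rising with GFP intensity, while staying near background on GFP-only cells. The muscle-derived antibody should remain near the secondary-only level on both lines. The exact fold difference depends on MOG density and antibody concentration, but the design should faithfully distinguish the binder from the non-binder.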